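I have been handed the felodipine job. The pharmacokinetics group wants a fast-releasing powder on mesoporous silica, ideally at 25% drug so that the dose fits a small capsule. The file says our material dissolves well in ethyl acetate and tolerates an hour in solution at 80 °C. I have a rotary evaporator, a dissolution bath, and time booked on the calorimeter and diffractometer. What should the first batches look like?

My habit would be 40 °C under vacuum, but with fenofibrate that leaves some crystals and markedly slows release. Hot solvent probably keeps the drug dissolved while it enters the pores. Temperature can matter more than solvent choice, so I will raise it before giving up any loading.

I will dissolve 2 g of drug in 100 mL of ethyl acetate, add 6 g of silica, and rotate at 50 rpm, vented, boiling at 77 °C. A hot bath under vacuum won't do, because pressure sets the boiling temperature. Only when no liquid is visible will I go below 10 mbar for 30 minutes, then check residual solvent.

The evidence rests on one drug and one silica, so I also need a cool batch. I will follow both for two hours under non-sink conditions and calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released. Below 50, they differ. Fresh and stored samples will get both calorimetry and diffraction, since calorimetry can miss traces of crystals.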